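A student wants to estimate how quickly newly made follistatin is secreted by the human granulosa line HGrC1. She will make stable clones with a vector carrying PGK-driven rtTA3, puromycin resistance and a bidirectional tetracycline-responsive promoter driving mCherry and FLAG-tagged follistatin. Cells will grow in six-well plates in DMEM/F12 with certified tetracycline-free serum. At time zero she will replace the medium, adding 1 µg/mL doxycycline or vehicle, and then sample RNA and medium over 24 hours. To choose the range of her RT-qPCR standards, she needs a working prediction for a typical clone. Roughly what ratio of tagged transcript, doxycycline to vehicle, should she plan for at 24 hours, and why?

The large inductions expected from Tet-On vectors, often a hundredfold or more, depend on the promoter being nearly silent without doxycycline. That holds in an ordinary host cell, where the rtTA you introduce is the only protein able to activate tet operators. So we should check whether HGrC1 is such a host.

HGrC1 was made by immortalizing granulosa cells with introduced genes, including TERT, mutant CDK4 and cyclin D1. As I understand its construction, some of those genes are driven through a Tet-Off system. The cells should therefore already contain tTA, an activator that binds the same operators as rtTA3 but responds to the drug in the opposite way.

Now follow the two wells. With vehicle, the resident tTA binds the new promoter and drives both follistatin and mCherry, and tetracycline-free serum leaves it fully active. With doxycycline, tTA lets go and rtTA3 takes over. Both wells make the transcript, so the ratio reflects the relative strength of two activators. Their levels will vary among clones, which could move the ratio a few-fold in either direction.

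The other influences are unlikely to restore a large difference. The dose is ample for both switches, and 24 hours is normally enough for the RNA to respond. Integration site affects expression in both wells, while native follistatin will not register in an assay specific to the tagged transcript. Changing the medium removes previously secreted protein, but leaves tagged protein already travelling through the cell, so time zero would not mark the start of synthesis.

Plan for a ratio of about 1, with standards covering substantial expression in both conditions and about tenfold either side. I am fairly confident, though this rests on my understanding that HGrC1 carries active tTA. The resulting risk is that follistatin is already being made before doxycycline, so its appearance in the medium should not be read as the secretion time of newly induced protein.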